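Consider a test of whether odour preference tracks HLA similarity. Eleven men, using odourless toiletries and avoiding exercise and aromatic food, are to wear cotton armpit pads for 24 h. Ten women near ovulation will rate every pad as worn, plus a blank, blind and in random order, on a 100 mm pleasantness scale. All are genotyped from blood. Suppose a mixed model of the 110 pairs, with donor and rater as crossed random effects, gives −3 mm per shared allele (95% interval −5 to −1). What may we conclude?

The slope describes how pleasantness changes with allele sharing after allowing for some men smelling better to everyone and some women scoring more generously. Sharing is a property of the pair, so the same pad can be relatively similar for one woman and dissimilar for another.

Odour strength deserves consideration because the pads are rated as worn, and stronger sweat often smells less pleasant. However, each man's pad goes to every woman, so its strength is largely absorbed by his donor effect. Some bias could remain if the strongest-smelling men also carried common alleles and shared more with the whole panel, since random effects do not completely remove such confounding. To produce the entire slope, that alignment would have to be strong, and differences between donors would have to supply much of the information. With ten raters per pad, much of it should instead come from comparisons within donors, especially if donors differ greatly in pleasantness. Refitting with donor as a fixed effect would check this easily, but a large change is unlikely. If particular women perceive a pad as stronger because of HLA sharing, that would be a route for the association and would not invalidate it.

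Allele sharing can also track ancestry or relatedness. To explain the result, these would have to make women specifically dislike the odour of men from their own background. Nothing given suggests such structure, although the design cannot separate HLA from genetic variation that travels with it.

The reasonable conclusion is that these women, near ovulation, rated the odour of more HLA-similar men as less pleasant, by about 3 mm per shared allele, with roughly 1 to 5 mm compatible with the data. This supports a modest preference for HLA-dissimilar odour under these conditions. It does not establish that HLA itself causes the preference or that it influences partner choice.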